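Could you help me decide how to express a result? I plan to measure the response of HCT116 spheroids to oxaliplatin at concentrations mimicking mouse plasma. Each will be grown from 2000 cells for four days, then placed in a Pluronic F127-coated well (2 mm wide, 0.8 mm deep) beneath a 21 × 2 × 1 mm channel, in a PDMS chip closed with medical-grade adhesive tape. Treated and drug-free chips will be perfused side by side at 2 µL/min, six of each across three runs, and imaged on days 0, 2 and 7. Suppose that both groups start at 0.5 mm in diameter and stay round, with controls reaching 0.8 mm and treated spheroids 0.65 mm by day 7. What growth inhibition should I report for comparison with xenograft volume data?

Xenograft growth inhibition relies on converting the dimensions of a compact mass into volume, so let's check that ours qualifies. The spheroids stay round, and Pluronic discourages spreading. Controls reach the well's 0.8 mm depth, but they have a 2 mm width and an open channel above, so they are not squeezed.

Could the chip distort the response? PDMS absorbs hydrophobic drugs, whereas oxaliplatin is hydrophilic. Flow supplies nearly 3 mL daily with little shear, and both groups share the tape and coating. Controls quadrupling in volume argues against serious toxicity. Unlike tumours, our spheroids lack vessels and probably develop necrotic cores, which limits biological equivalence, although caliper volumes include dead tissue too.

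Now we use πd³/6. Both groups start at 0.065 mm³, controls finish at 0.268 mm³ and treated spheroids at 0.144 mm³. The gains are therefore about 0.203 and 0.078 mm³.

We should report about 61% inhibition of volume growth at day 7, defined as 100 × (1 − treated gain/control gain) and calculated from individual spheroid volumes. If the xenograft data use final volumes without subtracting baseline, our matching figure is 46% inhibition, or a treated-to-control ratio of 54%. We should state the formula and compare over a similar interval.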